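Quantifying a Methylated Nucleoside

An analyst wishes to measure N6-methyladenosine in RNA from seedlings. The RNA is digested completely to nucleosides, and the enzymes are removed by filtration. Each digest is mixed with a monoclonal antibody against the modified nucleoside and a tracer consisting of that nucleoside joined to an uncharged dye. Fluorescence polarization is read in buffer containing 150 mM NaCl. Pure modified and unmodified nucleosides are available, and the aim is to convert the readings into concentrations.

Ionic strength deserves special attention when a protein must distinguish modifications on an oligonucleotide. Tandem GST-MBD1, for example, can lose its methylation preference at 150 mM NaCl and regain it at 300–400 mM, probably because salt weakens nonspecific attraction to the phosphate backbone. The evidence across laboratories is mixed, and users of such proteins should check by titrating both probes at several salt levels.

Here, both analyte and tracer are nucleosides. There is no phosphate backbone to bind, and the standard competitive immunoassay can proceed in its usual buffer.

First titrate antibody against a fixed, low concentration of tracer, and choose an amount giving roughly 50–80% of the maximum response. Add serial dilutions of the modified nucleoside, allow equilibration, and fit polarization against log concentration with a four-parameter logistic curve. Include free tracer, a digestion blank, and unmodified adenosine at the level expected in the samples as a routine cross-reactivity control. Dilute each digest into the central part of the curve, interpolate, and multiply by the dilution factor.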